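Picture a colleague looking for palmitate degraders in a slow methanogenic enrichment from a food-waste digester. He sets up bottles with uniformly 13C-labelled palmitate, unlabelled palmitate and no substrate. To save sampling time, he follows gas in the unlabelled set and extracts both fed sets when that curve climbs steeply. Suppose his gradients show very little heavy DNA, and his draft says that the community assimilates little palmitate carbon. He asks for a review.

That conclusion could mistake a late start for poor assimilation, because he never established that the labelled bottles were active. Methanogenic enrichments can use 13C-hexadecane many weeks later than unlabelled hexadecane. The reason is unresolved, and with palmitate a delay is only a possibility that he needs to check.

He should withhold the claim and repeat the incubation with spare labelled bottles and months in reserve. He should read methane in every bottle every week or two, subtract the no-substrate background, and extract active bottles when their own treatment is growing exponentially, even if that means separate dates.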